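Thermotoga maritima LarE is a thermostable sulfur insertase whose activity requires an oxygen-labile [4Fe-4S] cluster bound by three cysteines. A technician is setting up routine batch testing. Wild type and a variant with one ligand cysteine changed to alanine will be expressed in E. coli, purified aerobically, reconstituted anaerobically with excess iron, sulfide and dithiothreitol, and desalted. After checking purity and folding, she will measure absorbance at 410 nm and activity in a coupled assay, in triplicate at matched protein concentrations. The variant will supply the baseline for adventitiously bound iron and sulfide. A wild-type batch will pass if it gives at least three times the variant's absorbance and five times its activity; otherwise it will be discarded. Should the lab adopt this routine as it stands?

Aerobic purification will damage the cluster, but the anaerobic reconstitution is there to rebuild it, so that doesn't trouble me. Purity, folding and protein concentration are covered too. Excess iron and sulfide can leave brown material that survives desalting and absorbs at 410 nm, so I can see why she wants a baseline. For the variant to provide one, though, it has to carry that material while lacking the cluster itself.

Would it lack the cluster? Wild type holds it with three cysteines, so one iron already does without a protein thiolate. The variant keeps two cysteines in a thermostable pocket that will probably stay folded. Then we give it excess iron and sulfide along with dithiothreitol, a thiol that can stand in for the missing ligand. Those are good conditions for assembling a cluster anyway, and desalting need not remove it. It might be fragile or catalytically useless, but it would still absorb at 410 nm, and a folding check wouldn't tell us it was there.

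Let's see how much that would matter. Suppose a fully loaded wild type gives one unit of cluster absorbance and both proteins carry 0.2 units of adventitious material. With an empty variant, the ratio is six. With just 30% occupancy in the variant, it becomes 1.2 over 0.5, or 2.4, and a perfect batch fails. We don't know the actual occupancy, but it wouldn't take much.

Does the activity test rescue us? The variant may well be nearly inactive, since catalysis asks more of a cluster than simply staying bound. But a batch has to pass both tests, so fully active enzyme would still be thrown away, possibly every time. And five times almost nothing is a weak standard that a poor batch could meet.

So I wouldn't adopt this as it stands. I'd drop the variant ratios and pass batches on specific activity against a benchmark established with good wild-type preparations, recording absorbance at 410 nm per protein as supporting information only.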